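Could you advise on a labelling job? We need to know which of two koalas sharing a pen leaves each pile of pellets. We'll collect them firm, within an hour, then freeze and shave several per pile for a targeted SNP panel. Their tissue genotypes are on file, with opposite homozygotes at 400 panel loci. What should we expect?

People often fret about stale droppings, but yours will be under an hour old.

Your plan does involve cutting a thin target layer off unwanted bulk, which probably recovers it incompletely and brings inhibitors along. Frozen, shaved koala pellets lose around two thirds of loci. Anyone needing full genotypes should therefore shake fresh pellets in lysis buffer and freeze the wash.

You may well suffer that loss, but it matters only when the answer needs the missing loci. You are choosing between two known animals, and a third of your 400 distinguishing loci is still well over a hundred. Even a much poorer sample would leave dozens, and an uncalled locus favours neither koala. Expect patchy genotypes and clear assignments, and go ahead with freezing and shaving.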